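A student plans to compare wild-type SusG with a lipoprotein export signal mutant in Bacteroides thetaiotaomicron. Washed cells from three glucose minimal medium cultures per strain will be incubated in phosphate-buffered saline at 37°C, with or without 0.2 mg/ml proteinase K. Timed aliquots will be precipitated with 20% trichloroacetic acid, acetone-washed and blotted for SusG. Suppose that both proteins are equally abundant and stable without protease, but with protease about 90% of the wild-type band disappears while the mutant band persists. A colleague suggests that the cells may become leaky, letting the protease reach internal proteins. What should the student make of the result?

Your colleague's concern is reasonable in principle, since a damaged outer membrane would let proteinase K digest periplasmic SusG. But consider how much leakage it would take. To explain the wild-type result, roughly 90% of the cells would have to admit a 29 kDa enzyme, while almost none of the mutant cells did under the same treatment. The strains differ only in a few residues of one equally abundant lipoprotein, so such a difference in envelope integrity is unlikely. Leakage in a few percent of cells would barely alter either band.

Could the mutant survive because the protease runs out, or because the protein is intrinsically resistant? At 0.2 mg/ml, proteinase K is about 7 µM. Assuming roughly a billion cells per ml and 1,000 to 10,000 copies per cell, SusG is about 2 to 20 nM, so the enzyme is in several hundredfold excess or more, and both strains present much the same load of competing protein. The export signal also lies beside the lipid anchor, away from the folded domains, so changing it is unlikely to make SusG resistant. Digesting detergent-lysed mutant cells would confirm that cheaply.

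Digestion could also continue after sampling, because proteinase K tolerates SDS and any enzyme surviving precipitation would meet unprotected protein in the sample buffer. That would destroy the mutant band too, however, so its persistence shows that the stop is adequate.

The student should conclude that most wild-type SusG is exposed at the cell surface and that the mutation largely prevents this exposure. The protected mutant is itself good evidence against general leakiness, and reprobing for a periplasmic protein would document that in both strains. The remaining 10% of wild-type protein could be in transit or shielded. The assay does not say whether the mutant sits in the inner membrane or faces the periplasm from the outer membrane, which would require fractionation.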